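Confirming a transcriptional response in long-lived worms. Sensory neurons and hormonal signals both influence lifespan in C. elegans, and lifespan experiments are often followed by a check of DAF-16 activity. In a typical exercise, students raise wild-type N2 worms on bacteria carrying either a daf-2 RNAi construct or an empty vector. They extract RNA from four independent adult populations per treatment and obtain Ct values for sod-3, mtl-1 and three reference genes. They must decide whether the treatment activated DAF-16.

Reporter choice depends on the perturbation. Sensory mutants such as daf-10 can require DAF-16 without inducing sod-3 or mtl-1, so they call for repressed targets as well. Here the treatment lowers daf-2 directly in otherwise normal worms, and the standard reporters are appropriate.

For each sample, subtract the mean reference Ct from the target Ct to obtain ΔCt. Subtract the treated mean ΔCt from the control mean to obtain log2 fold change, and test the difference across biological replicates. A rise in both genes supports activation. If neither rises, check the knockdown first.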